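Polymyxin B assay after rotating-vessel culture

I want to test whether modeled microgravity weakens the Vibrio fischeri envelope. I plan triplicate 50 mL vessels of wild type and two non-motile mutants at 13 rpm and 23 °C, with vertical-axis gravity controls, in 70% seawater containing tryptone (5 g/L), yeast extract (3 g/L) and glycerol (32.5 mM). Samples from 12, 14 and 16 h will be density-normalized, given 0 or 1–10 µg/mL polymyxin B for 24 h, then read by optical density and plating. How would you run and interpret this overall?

Let's follow the cells out of the vessel. They bring spent medium, and glycerol metabolism could acidify it differently between orientations. To distort drug action, that difference must survive transfer, which is unlikely after substantial dilution into common fresh medium. Prior acid adaptation could persist, but matched vessels at similar densities probably differ little, and we can check pH at harvest.

Next we follow the polymyxin. Some binds shed lipopolysaccharide and vesicles, so heavier shedding could mask sensitivity. That matters in dense, unwashed suspensions, but roughly thousandfold dilution leaves far too little to bind micrograms of drug. Plastic adsorption and seawater cations reduce potency equally in both arms.

Finally, survivors can regrow over 24 hours, so the endpoint mixes killing with recovery.

The comparison is workable. We would dilute to about 5 × 10^5 cells/mL in one batch of fresh medium, use polypropylene, and plate at zero, one to two, and 24 hours, normalizing to each culture's drug-free control. Lower survival after modeled microgravity would indicate greater polymyxin susceptibility, consistent with an altered outer membrane, though not proof of general mechanical weakness. The same shift in both mutants would show that motility is not required.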